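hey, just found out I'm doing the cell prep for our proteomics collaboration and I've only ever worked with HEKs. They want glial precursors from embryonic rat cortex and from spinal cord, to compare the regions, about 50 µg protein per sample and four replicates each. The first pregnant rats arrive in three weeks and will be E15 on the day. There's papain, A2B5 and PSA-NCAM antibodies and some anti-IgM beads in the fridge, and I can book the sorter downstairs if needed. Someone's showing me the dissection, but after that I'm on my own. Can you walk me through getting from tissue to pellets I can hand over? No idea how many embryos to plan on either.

Keep E15, but plan a week of culture. Most A2B5-positive, PSA-NCAM-negative cortical cells are neurons, which sorting on those markers can't remove. Culture cord identically, and tell your collaborators, since culture can alter the proteome.

Budget one litter (10 to 14 embryos) per replicate, aiming for 1 to 2 million cells per pellet. Use the first rats to check yield and protein.

Remove meninges, digest in papain (20 U/ml with DNase, 37°C, 20 minutes), add ovomucoid, triturate and strain at 40 µm. Deplete with PSA-NCAM and anti-IgM beads before adding A2B5 and fresh beads, since both antibodies are usually IgM.

Grow on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/ml bFGF, passaging twice. Neurons attach and survive poorly, so they drop out. Check that a sister well is nestin-positive and βIII-tubulin-negative.

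Wash three times in cold protein-free PBS (300 g, five minutes), snap-freeze and store at −80°C.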